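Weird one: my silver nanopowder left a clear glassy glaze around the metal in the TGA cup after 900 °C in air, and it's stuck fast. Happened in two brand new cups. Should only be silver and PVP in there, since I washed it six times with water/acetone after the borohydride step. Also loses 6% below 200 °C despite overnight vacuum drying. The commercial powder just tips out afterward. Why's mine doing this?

The glaze is most likely sodium borate glass. Borohydride leaves borate, which is poorly soluble in acetone and can come down with your silver at every wash. Hydrated borates retain water under vacuum, release it on heating, and eventually melt onto the cup. That would also explain your 6% loss, although PVP holds water too. The commercial powder was probably made differently or washed free of salts.

To confirm, request boron and sodium by ICP on a hot water extract, prepared in plastic, with the commercial powder as a control.

- For the next batch, wash three or four times with warm water alone, centrifuging harder to recover the particles.
- If they won't pellet, use centrifugal ultrafiltration or dialysis. Continue until the wash conductivity approaches that of your clean water, and only then use acetone.
- Stop TGA runs around 600 °C, holding in air to constant mass, which should remove the PVP with less risk of glazing.
- Soak the cups in hot water, then dilute nitric acid in a hood, well away from acetone. Retire any that stay glazed.

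Don't treat your existing residue masses as pure silver, because any borate is counted too. Rewash and rerun the powder, or measure silver directly by ICP.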